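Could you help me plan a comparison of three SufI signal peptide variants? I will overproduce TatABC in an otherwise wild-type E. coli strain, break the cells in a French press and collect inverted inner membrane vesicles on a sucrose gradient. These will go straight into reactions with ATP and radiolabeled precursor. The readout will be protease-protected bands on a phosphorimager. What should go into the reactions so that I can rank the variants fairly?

The standard reaction will do. Tat vesicles need an added component, the glycolipid MPIase, when the E. coli machinery has been solubilized in octyl glucoside and rebuilt into proteoliposomes. Your membranes are never dissolved, and your strain has its native cdsA, so the vesicles bring their own MPIase and need no supplement.

Divide one vesicle batch among wild-type SufI and the three variants. Incubate equal amounts of precursor with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C, saving a sample of each input. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, stop the protease and run the gel.

Alongside, run a twin-lysine precursor, a protonophore reaction and vesicles lacking TatABC. Digest one further sample in detergent to show that protection depends on a membrane. Transport into inverted vesicles is normally low, so allow a generous exposure.

Sum the protected precursor and mature bands, subtract the no-TatABC background and divide by input. Rank your variants on that value, using the vesicles just as you prepare them.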